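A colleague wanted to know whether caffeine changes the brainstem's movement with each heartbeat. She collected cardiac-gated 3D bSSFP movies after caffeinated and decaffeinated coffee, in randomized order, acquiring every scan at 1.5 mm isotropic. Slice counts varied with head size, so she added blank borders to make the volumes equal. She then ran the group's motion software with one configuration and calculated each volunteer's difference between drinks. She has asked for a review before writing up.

Her comparison is appropriate. The software performs phase-based optical flow, which reads motion from intensity changes. It can overstate displacement when acquired voxels are larger than around 1.8 mm, however carefully matrices and physical smoothing are matched. Mixed tissue and fluid signal is the suspected reason, although that has not been demonstrated. All her acquisitions are at 1.5 mm, so this concern does not apply. Adding blank borders preserved that spacing and gave every volume the same filters.

Her write-up can describe the normal procedure.

1. Pad the images to one matrix, retaining the 1.5 mm spacing.
2. Pass every frame through a complex steerable pyramid with six orientations. Each response R has an amplitude A and a phase φ.
3. Join five copies of the heartbeat and filter the phase changes Δφ to keep the first four cardiac harmonics.
4. Evaluate ∇φ = Im(conj(R)∇R)/A². Remove the carrier from R before differentiating numerically, then add its contribution back analytically.
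5. Solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over all orientations, the two finest levels and the Gaussian neighbourhood W. Begin with σ = 6 mm, or four voxels here, and multiply u by 1.5 to obtain millimetres.
6. Amplify the levels and temporal bands individually, keeping those with coherent movement. Widen σ until the field settles, and use those choices for both drinks.
7. Exclude anything travelling beyond 1.5 voxels, or 2.25 mm, paying attention to the basilar artery. Review heart rates and look for whole-image flicker, as either can affect amplitude.
8. Summarize the within-person differences with a mean and confidence interval.

She should call the outcome apparent displacement and check any claim about absolute amplitude against DENSE or integrated phase-contrast velocity. She needs no cross-resolution calibration and can proceed with her paired analysis.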